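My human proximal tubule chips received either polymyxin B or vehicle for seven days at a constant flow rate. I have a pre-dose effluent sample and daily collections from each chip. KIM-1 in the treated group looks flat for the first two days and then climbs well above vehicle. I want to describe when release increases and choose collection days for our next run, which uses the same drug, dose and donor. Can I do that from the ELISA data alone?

Yes, you can. KIM-1 misleads when a flat result is used to clear a compound that has never been shown to raise it. Some compounds kill tubule cells without increasing release, and a response to polymyxin B cannot vouch for them. Here, polymyxin B is itself the drug being followed, and you have seen it raise the marker in these chips at this dose. The ordinary analysis applies.

1. Check that the samples fall within the standard curve. Dilute and repeat any above it, flag any below the quantification limit, and correct for dilution.

2. Convert concentrations to release rates. Multiply each concentration by the volume collected and divide by the collection time. With pg/mL, mL and hours, this gives pg per hour.

3. Plot each chip's rate over time, including its pre-dose value. If baselines differ appreciably and are quantifiable, also express each rate as a fold change from that chip's baseline.

4. Compare treated and vehicle chips over matching intervals. Average duplicate ELISA wells first, because the chip is the replicate. Daily samples are repeated measurements, so a mixed model of log release with treatment, day, their interaction and a random effect for chip is suitable. Adjust the daily comparisons for multiple testing.

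5. Report the first collection interval with a sustained increase over vehicle, along with the size of the increase and its confidence interval. Daily collections locate the onset only to about a day. Allow for transit through the outlet tubing if that delay is appreciable.

6. For the next run, keep a pre-dose sample, collect on both sides of the onset, and include the days of highest release. Use the variation between your present chips to set the group size.

Describe the first two days as the period before KIM-1 release detectably increased, and go ahead with your schedule.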